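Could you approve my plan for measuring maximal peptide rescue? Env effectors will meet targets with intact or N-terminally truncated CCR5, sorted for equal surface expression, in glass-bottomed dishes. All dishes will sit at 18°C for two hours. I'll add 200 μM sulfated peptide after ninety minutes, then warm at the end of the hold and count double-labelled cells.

Unequal receptor density would be most people's concern, but your sorting deals with that.

I would question using the unmodified receptor's protocol for a modified one. Modification can shift the best conditions, so part of an apparent defect comes from the protocol. In mapping accessible DNA, for instance, fixed nuclei give weak promoter signal at the temperature used for unfixed ones and improve when hotter, possibly because crosslinks protect them.

Your truncated receptor is similarly displaced at 18°C, where it engages poorly. You would underestimate rescue and report that as the peptide's limit.

Please change both temperature and timing. Although peptide binds fast, the receptor engagement that follows seems to require it and to last hours, so your first ninety minutes would be wasted. Add it when you combine the cells. Hold the truncated dishes for two hours just below where fusion begins, at about 27°C, and the intact ones at 18°C. Follow with two hours at 37°C without a medium change.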